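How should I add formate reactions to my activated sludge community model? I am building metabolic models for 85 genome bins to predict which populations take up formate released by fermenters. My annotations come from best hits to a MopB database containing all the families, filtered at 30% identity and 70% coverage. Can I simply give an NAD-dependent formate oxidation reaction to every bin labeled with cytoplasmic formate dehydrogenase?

Doing that could create formate consumers that do not exist. Many sludge bacteria have complex I, and its NuoG/Nqo3 subunit shares both the MopB fold and the N-terminal iron-sulfur domains of NAD-dependent formate dehydrogenases. It has lost the metal cofactor, but a missing ligand costs almost nothing in an alignment score. A sizable part of your list could thus be NuoG, even with that family in the database. Work through these steps before adding reactions.

1. Search the bins as nucleotides and translate each matching gene in full. Gene callers often stop at a selenocysteine codon, so make sure that position survives translation and alignment.

2. Align the entire candidate set with characterized formate dehydrogenases and NuoG proteins. Do not exempt convincing hits. Map the metal ligand from an enzyme with a solved structure, keeping it distinct from the cysteines that hold iron-sulfur clusters.

3. Keep candidates with cysteine or selenocysteine in that column, and drop those that align well but have neither. Label fragments and ambiguous alignments unresolved. This decision matters most for your model.

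4. Build a tree and inspect the contigs. Neighboring complex I genes indicate NuoG, while formate dehydrogenase partner subunits support the enzyme. If many bins seem to have complex I without NuoG, broaden your references and revisit their hits.

5. Count the bins with at least one kept gene and divide by 85. Report that prevalence with and without unresolved candidates, update any family ranking, and record the fraction of hits dropped. That fraction is not well established, so it must come from your own data.

Now run the community model twice, first with supported carriers alone and then with unresolved carriers added. Treat any formate exchange that appears only in the second run as tentative. The ligand does not prove substrate, activity or direction, so NAD-dependent oxidation still needs support from partner subunits and physiology.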